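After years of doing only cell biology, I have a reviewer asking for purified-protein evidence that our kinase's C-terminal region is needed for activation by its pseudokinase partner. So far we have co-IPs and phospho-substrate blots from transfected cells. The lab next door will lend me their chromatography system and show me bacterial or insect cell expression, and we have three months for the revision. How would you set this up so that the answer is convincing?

I'd compare purified full-length and C-terminally truncated kinase across a pseudokinase titration, making each both alone and coexpressed with the partner. The convincing result is a truncation that retains basal activity but loses stimulation by both routes.

1. In weeks 1 to 2, clone full-length, kinase-dead and two truncated versions, choosing boundaries with AlphaFold to spare the kinase fold. Give these cleavable N-terminal His-MBP tags and the pseudokinase a Strep tag, avoiding GST because it dimerizes.
2. In weeks 3 to 7, try both routes in E. coli at 18 °C while starting baculovirus in parallel, since many kinases need insect cells. Purify by affinity and size exclusion, capturing complexes through the kinase and discarding aggregates.
3. In weeks 8 to 10, assay a purified substrate using your existing phospho-antibody. Start with 20 nM kinase, 0 to 2 µM added partner, 100 µM ATP and 10 mM magnesium at 30 °C. Quantify within the linear range, with three repeats across two preparations. Include pseudokinase alone and coexpressed with dead kinase to exclude contaminating activity.
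4. Use the remaining time for a thermal shift assay to check folding and a pull-down to distinguish lost binding from lost activation.

Coexpress the truncations even if they bind the partner and mixing works for full length, because a truncation may need protection from aggregation as it is made. Activation only after coexpression would suggest that the tail helps assembly or stability.

If the full-length kinase isn't stimulated, suspect missing activation-loop phosphorylation or a third component, as LKB1 and STRAD need MO25. If you have no soluble protein by week 6, purify FLAG-tagged proteins from 293 cells.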